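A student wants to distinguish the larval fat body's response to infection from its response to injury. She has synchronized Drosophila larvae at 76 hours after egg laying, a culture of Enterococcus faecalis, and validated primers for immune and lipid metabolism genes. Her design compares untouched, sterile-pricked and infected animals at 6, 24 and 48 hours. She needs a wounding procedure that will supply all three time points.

Make the puncture under mineral oil, and keep the larvae in that oil on ice for ten minutes afterward.

The reasoning starts with what each measurement requires: a living larva whose organs are intact. A larva is a pressurized tube, and a needle gives its contents an exit. In PBS, gut and fat body regularly escape, even with a fine tip. Animals are lost, and survivors may carry damage to the tissue being assayed. Under oil, the organs tend to stay inside. Because bacteria already on the cuticle can enter with the needle, inoculation does not require an aqueous bath. The steps follow from this.

1. Pipette 50 µL of mineral oil onto about eight stacked parafilm sheets.
2. Rinse the larvae. Briefly dip the infection group in E. faecalis at OD600 10 in PBS.
3. Move them into the oil. Place both control groups directly in clean oil.
4. With a tungsten tip of about 1 µm, pierce the two wounded groups laterally in abdominal segment 7 or 8.
5. Hold all three groups in oil on ice for ten minutes. Cold probably quiets contractions as sealing begins.
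6. Discard larvae with exposed organs and put the rest on fresh food.
7. At harvest, accept wounded animals only if the site bears a melanized clot.

Injury alone can alter both immune and lipid transcripts, so each time point needs both controls. For the same reason, verify infection by bacterial 16S rRNA relative to a host reference transcript, using uninfected larvae to establish the gut flora background.

The oil's benefit comes from bench experience, its mechanism is untested, and these settings are working values. Run a pilot, scoring protrusion after chilling and survival a day later. If protrusion is frequent, check oil coverage first and needle depth second.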